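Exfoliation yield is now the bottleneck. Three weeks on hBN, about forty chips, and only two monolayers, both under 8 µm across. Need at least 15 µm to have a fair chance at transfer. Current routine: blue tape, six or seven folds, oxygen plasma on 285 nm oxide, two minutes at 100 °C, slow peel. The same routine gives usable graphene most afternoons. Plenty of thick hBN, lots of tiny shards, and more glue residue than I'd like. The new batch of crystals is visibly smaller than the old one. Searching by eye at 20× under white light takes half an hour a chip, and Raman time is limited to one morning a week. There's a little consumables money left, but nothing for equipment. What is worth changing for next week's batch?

Change the search first, because you may be missing monolayers. They are almost invisible on 285 nm oxide in white light.

1. Spend the money on 70 to 90 nm oxide wafers, which give roughly 2.5% contrast per layer.
2. Search using a camera, if fitted, with background correction and stretched contrast. On existing chips, try the blue channel or a filter near 500 nm.
3. Use your largest crystals, preferably the old batch, and fold only three or four times to limit shattering.
4. Keep the plasma, but try one minute of heating on half the chips to reduce glue, cooling before peeling.

Compare old and new crystals on four chips each, saving Raman for candidates over 15 µm. If only the old ones deliver, ask for larger crystals.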